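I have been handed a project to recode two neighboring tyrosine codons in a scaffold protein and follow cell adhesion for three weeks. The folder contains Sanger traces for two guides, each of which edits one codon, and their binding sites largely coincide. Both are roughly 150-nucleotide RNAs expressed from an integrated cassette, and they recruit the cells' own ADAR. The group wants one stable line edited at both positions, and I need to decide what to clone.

I would normally design one guide covering both sites. Is there any reason to skip that work? There would be with short, chemically stabilized SNAP-ADAR guides. Those appear to edit and then leave, so overlap need not cause competition, and redesigning before trying a mixture can waste weeks.

My guides, though, are long, encoded, and dependent on endogenous ADAR. I have no grounds for expecting such a long duplex to release quickly, and either guide already spans both codons. A single cassette also suits a stable line. I will go ahead with the dual-site design.

1. I will start from the better existing guide and place a cytidine opposite each target adenosine, since ADAR favors that mismatch.
2. I will clone it into the same vector and verify the insert, keeping the promoter unchanged so that the comparison is fair.
3. I will make stable pools with the new guide, each original guide, and a non-targeting guide, using the same delivery and selection conditions.
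4. I will extract RNA, treat it with DNase, and run RT-PCR with primers outside the guide's binding region. A reaction without reverse transcriptase will reveal DNA contamination.
5. I will calculate G/(A+G) from the Sanger peak heights at each site. I will also inspect the other adenosines in the duplex, because long guides can cause bystander edits. If either target edits poorly, I will shift the guide and retest.
6. I will sequence individual amplicons to count transcripts carrying both changes. Bulk yields p and q only bound that fraction between max(0, p+q−1) and min(p, q).
7. I will run the adhesion assay against the non-targeting pool and check editing at the beginning and end of the three weeks.

I can order the dual-site insert today.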